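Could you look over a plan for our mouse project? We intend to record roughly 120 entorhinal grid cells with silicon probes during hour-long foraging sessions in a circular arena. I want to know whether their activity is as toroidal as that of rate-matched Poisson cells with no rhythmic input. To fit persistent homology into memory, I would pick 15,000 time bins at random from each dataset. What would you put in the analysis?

Analyse both datasets twice, using the 15,000 most active vectors and a few equally sized random draws. In foraging rats, random selection drastically weakens the torus, yet it strengthens it in non-oscillating Poisson cells; your mice may behave similarly. High activity in recordings might mark oscillation peaks with more regular patterns, or moments clarified by any shared gain change. Add a simulation with shared oscillations, which responds to selection like rat recordings. Score H1 and H2 separately. If your conclusion changes beyond the variation between draws, try both rules as your main analysis and report both; otherwise, keep one.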